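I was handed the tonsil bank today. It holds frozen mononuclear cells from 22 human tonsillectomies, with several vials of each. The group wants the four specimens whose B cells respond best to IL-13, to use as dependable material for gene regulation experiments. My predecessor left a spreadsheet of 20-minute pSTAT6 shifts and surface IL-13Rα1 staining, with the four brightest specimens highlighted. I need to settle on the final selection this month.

I should choose these specimens by next-day CD23 induction over untreated cultures, and use the spreadsheet only as supporting data. The group needs cells that turn genes on. People express varying amounts of IL-13Rα1-LOR1a, whose shortened tail allows STAT6 phosphorylation but gives weak induction of many genes, and which interferes with the full-length receptor. A highlighted specimen could be rich in it. The surface stain sees both forms, and repeating the phospho assay more carefully would not distinguish them either.

Here is my plan.

1. I will try several IL-13 doses around 20 ng/mL on a few specimens, reading at 24 and 48 hours. If almost every cell becomes positive, I will lower the dose or switch to background-subtracted median CD23 fluorescence.
2. I will isolate B cells from each thaw by negative selection and split them between IL-13 and medium alone.
3. I will take separate aliquots for pSTAT6 at 30 minutes.
4. At about 24 hours, unless the pilot favors 48, I will stain for viability, CD19 and CD23. I will collect RNA then too, because the isoform ratio moves during culture.
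5. I will subtract the untreated CD23-positive percentage of live B cells from the treated percentage and rank on that difference. Freshly thawed cells are the wrong baseline, since starting CD23 is variable and soon drops in culture.
6. I will retest the top and bottom specimens from second vials and plot induction against pSTAT6. Bright pSTAT6 with little CD23 points downstream, and I will follow it up with isoform-specific RT-qPCR for both transcripts. If both readouts fail, I will check cell quality first.

The donor evidence is slim, and I cannot assume the mismatch is as large in tonsil, where B-cell subsets differ from blood. My plot will show whether it matters in this bank. The four specimens with the strongest repeatable induction will go to the group.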